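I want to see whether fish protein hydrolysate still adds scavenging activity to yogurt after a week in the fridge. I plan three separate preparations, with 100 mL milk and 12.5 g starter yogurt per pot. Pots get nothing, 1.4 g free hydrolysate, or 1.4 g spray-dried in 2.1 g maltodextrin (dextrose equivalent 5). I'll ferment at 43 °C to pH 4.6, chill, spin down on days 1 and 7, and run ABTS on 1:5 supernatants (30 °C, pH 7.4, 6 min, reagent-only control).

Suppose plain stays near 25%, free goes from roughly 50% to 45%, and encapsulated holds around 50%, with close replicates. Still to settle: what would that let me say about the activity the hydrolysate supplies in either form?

The ABTS radical cation loses colour when it accepts electrons or hydrogen atoms, which peptides containing tyrosine, tryptophan or cysteine readily supply. Yogurt has its own scavengers, so the added activity is the difference from the plain pot on the same day.

Only the encapsulated pots contain maltodextrin, so could it account for some of their signal? At dextrose equivalent 5, 2.1 g carries reducing ends equal to roughly 0.1 g glucose, beside about 5 g lactose already present, and such sugars barely react with ABTS in six minutes at pH 7.4. It is also unlikely to redirect fermentation appreciably, since the starter already has excess lactose and every pot stops at pH 4.6. The carrier is not a credible source of the gain.

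I could say that the hydrolysate adds soluble ABTS scavenging activity in either form, roughly doubling the day 1 reading, and still does so after a week. Free hydrolysate adds about 25 percentage points initially and 20 on day 7, while encapsulated hydrolysate holds at about 25, suggesting modestly better retention.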